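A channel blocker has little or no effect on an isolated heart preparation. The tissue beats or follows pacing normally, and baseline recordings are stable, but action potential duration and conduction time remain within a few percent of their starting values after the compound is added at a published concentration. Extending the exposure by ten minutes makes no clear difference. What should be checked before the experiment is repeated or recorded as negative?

First check that the channel in your species is sensitive to that concentration and contributes to what you measure, since published doses often come from other species or isolated cells.

1. Check the pharmacology. If the target is present but less sensitive, test threefold steps up to 30 times the dose, watching for off-target effects.
2. Check delivery. Make fresh stock, look for precipitation, tubing adsorption or albumin binding, and perfuse rather than superfuse thick tissue.
3. Check the protocol. Faster pacing reveals use-dependent sodium block, while slower pacing favours IKr effects.

The quickest discriminator is to test your perfusate on a known sensitive preparation and an established blocker of the same channel on yours. If both work, suspect a resistant channel or poor penetration. If only the perfusate works, the current may contribute little. Record a negative for those conditions only.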